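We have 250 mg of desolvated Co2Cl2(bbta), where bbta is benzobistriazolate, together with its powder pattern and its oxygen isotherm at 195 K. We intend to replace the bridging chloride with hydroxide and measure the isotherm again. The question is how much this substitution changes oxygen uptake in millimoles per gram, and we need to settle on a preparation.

The words "per gram" govern the choice, because the balance weighs every solid the reaction leaves behind.

1. Let w be the mass fraction of nonporous impurity. Then measured uptake ≈ (1 − w) × true uptake, so an impurity making up a fifth of the sample hides about a fifth of the capacity.

2. Identify the source of w. The published reagent, KOH, can form significant Co(OH)2, probably because abundant hydroxide competes with the linker for cobalt. Excluding air would not stop this. Chloride still disappears and the remaining framework still diffracts, so neither observation shows that w is small.

3. Lower the hydroxide concentration. For a weak base, [OH⁻] ≈ √(Kb × C). Ammonia has Kb = 1.8 × 10⁻⁵, giving about 4 mM at 1 M, over 200 times below equally concentrated KOH.

4. Confirm that the supply is sufficient. At about 347 g/mol, our sample holds 1.4 mmol of chloride. Using 1 mL per mg provides 250 mmol of ammonia, an ample reserve for regenerating hydroxide.

5. Remove the released chloride by renewing the liquid. Soak the solid three times at room temperature, each time for 24 hours in 250 mL of fresh 1 M aqueous ammonia, filtering after each.

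6. Remove base and solvent. Soak in water for three days with daily changes, continuing if it is still basic. Filter, rinse with methanol, activate for 12 hours under vacuum at 160 °C, and handle under nitrogen.

7. Test exchange by chlorine analysis, and soak again if much remains. Test purity against 23.25% C, 1.30% H and 27.11% N, and look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Cobalt fluorescence can conceal weak peaks.

This reasoning proves neither the mechanism nor that the conditions are optimal. Outcomes vary among laboratories, so let the last step decide whether your batch is usable.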